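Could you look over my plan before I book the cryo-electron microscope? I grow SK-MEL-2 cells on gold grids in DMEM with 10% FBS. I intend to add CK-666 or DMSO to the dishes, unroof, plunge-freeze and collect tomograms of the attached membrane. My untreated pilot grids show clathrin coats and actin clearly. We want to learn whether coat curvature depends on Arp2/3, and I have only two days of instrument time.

Change the medium first. With 2–10% serum present, CK-666 leaves much of the branched actin standing, so you would underestimate its contribution. Give the grids roughly 18 hours in 0.1% FBS, followed by 4 hours with 200 µM inhibitor at that same serum level. Starve the DMSO grids identically, since low serum alone favors flat coats. These are working conditions, so confirm them in your tomograms by counting coats that touch branched networks. Interpret curvature once most treated coats lack branches while vehicle grids still show them.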